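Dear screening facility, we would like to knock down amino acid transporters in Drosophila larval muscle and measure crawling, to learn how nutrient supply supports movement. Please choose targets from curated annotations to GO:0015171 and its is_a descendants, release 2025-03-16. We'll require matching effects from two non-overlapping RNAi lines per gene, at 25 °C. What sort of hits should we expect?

Dear colleagues, off-target knockdown should be a minor concern with two non-overlapping lines.

We are more concerned that targets qualify through the ancestry of their category. When one category has the wrong parent, accurate records yield inaccurate labels, and a screen will readily find the intruders if they affect its readout.

Fly neuromuscular junctions depend on ionotropic glutamate receptors. If their annotations bring them onto your list, expect some strong hits that reflect failed synaptic transmission and could be mistaken for poor nutrition.

The ontology's own is_a links can be in error, and this release classes glutamate-gated ion channels, GO:0004970, as amino acid transporters in every species. Glutamate is their opening signal, and inorganic ions carry the current. We propose to read each term contributing fly genes against your definition of transport, remove GO:0004970 and its descendants, and select from direct annotations to the rest. We'll check for remaining receptor subunits before ordering stocks.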